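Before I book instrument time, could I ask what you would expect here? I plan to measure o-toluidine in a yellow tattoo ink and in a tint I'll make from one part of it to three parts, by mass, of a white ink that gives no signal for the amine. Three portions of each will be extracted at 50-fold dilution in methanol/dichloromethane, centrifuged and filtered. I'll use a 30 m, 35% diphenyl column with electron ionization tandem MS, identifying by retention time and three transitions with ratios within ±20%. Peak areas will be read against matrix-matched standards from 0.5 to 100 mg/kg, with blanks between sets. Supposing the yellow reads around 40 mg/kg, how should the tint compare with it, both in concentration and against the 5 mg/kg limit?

One part in four gives a quarter of the yellow's concentration, so the question is what could mislead you while the controls still passed.

A co-eluting ingredient from the yellow would be absent from the blanks and would dilute fourfold too, so the tint cannot confirm identity. However, it would have to match the retention time and all three transitions, and supply over half the signal to put the true tint value below the limit. That is unlikely for an unrelated compound. The credible candidates are m- and p-toluidine, whose spectra are very similar, but a 35% diphenyl column can generally distinguish them with a suitable temperature programme. One mixed-isomer injection would confirm that.

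The white pigment might also retain some amine, which its own negative result would not reveal. But you would need to lose half, and that is unlikely in such an excess of a good solvent containing methanol, which competes for oxide surfaces.

I would expect about 10 mg/kg in the tint, a quarter of the yellow and about twice the 5 mg/kg limit. Both lie comfortably within your calibration range, and both would exceed the limit. Mix the inks well before weighing, since white pigment settles, and go ahead with the booking.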